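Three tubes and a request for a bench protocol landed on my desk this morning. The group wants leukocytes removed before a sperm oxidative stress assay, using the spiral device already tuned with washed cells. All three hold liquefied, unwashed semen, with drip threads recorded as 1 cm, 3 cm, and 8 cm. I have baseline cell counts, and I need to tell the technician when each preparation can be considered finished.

I'll prescribe 50-fold dilution and an initial four passes, with completion decided by measured purity. The technician should keep the tuned flow, recycle the outer stream, and discard the inner stream. About a sixteenth of the starting volume will remain, and that has to exceed what the plumbing holds.

The 1 cm specimen should separate immediately, which makes it a misleading guide to the others. In the 8 cm specimen, well over half the leukocyte-sized particles could initially follow the sperm, and I expect interference at 3 cm too. Sperm yield won't warn us, because their position doesn't change. For those two tubes, I regard the first pass or two as conditioning, with real cleanup coming afterward. Gradual loss of gel-like material is the working explanation, but the evidence is slim.

I'll have test portions spiked with fluorescent 10-µm beads, with bead and sperm counts after each cycle. A preparation is finished when the beads run along the inner wall and a leukocyte count meets the assay's limit. If the beads stay outward throughout, we'll prewash or dilute more.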